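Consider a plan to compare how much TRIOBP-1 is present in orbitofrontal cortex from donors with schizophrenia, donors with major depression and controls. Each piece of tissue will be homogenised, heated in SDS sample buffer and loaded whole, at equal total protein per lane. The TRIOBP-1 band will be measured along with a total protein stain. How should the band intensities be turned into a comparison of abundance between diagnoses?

The homogenate is loaded whole, so no wash decides which TRIOBP-1 reaches the gel. Stringency matters when a pellet stands in for aggregation, since mild and harsh pellets give opposite patient–control differences for this actin-binding protein in some cortex samples. Here no pellet is isolated, and ordinary normalisation follows from how the signal arises.

Let a lane contain a mass m of protein, of which a fraction c is TRIOBP-1, whatever its state before denaturation. Within the linear range, the background-corrected band is B = kcm, where k reflects transfer and detection. The total protein stain gives T = qm, where q is the staining response. Dividing gives B/T = (k/q)c, which removes differences in loading.

The factor k/q varies between membranes, so run the same pooled reference on each. Then R = (B/T for the donor)/(B/T for the reference) equals the donor's abundance relative to that pool.

Establish the linear range with a dilution series, calculate R for every donor, and compare it between diagnoses as total TRIOBP-1, using the whole homogenates as planned.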